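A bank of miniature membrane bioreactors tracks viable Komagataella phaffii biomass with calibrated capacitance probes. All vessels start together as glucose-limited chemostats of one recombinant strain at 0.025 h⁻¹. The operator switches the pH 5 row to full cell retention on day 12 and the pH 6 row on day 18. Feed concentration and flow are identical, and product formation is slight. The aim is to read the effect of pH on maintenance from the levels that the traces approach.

A quick comparison of plateaus would credit pH with any effect of six extra chemostat days. The glucose balance shows why.

Glucose enters at D × CS, the perfusion rate times feed concentration. With negligible production and death, viable biomass X spends it on growth and maintenance:

D × CS = (dX/dt)/YXS + mS × X,

where YXS is maximum biomass yield and mS is maintenance. As accumulation slows, X approaches D × CS/mS. Anything that doubles maintenance therefore halves the plateau.

In this yeast, prolonging a slow chemostat by about a week can come close to doing that, and can lower viability too, even though steady state was already reached. The probe cannot distinguish that history from a pH effect.

Start the second row six days later, confirm steady state, and switch every vessel at about seven volume changes, which is 7/0.025 = 280 hours. Fit each trace separately, measuring viability and including death where needed. Keep unmatched runs apart. The duration effect is thinly documented, so establish its size with replicates at two durations and one pH.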